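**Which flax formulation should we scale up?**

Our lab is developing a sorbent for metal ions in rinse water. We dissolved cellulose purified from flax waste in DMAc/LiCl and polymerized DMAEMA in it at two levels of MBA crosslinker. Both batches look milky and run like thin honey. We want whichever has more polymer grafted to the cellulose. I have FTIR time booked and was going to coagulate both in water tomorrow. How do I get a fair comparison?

Coagulating straight away could make you pick the batch with more loose microgel instead of more graft. MBA links PDMAEMA into particles of roughly 30 µm, and cellulose closes around them as soon as water arrives. Even a Soxhlet will not dissolve them. They can contribute nine-tenths or more of the ester signal, and their share may differ between your formulations.

The essential move is to take them out while the flax cellulose is in solution. Do this for each batch:

1. Examine a drop under dark-field illumination for particles, and put some whole mixture aside.
2. Bring 10 mL up to 50 mL with DMAc containing about 6.6 wt% LiCl. Use dry glassware.
3. Centrifuge at roughly 1,450 × g for 10 minutes. Pour off the liquid and retain the sediment.
4. Pass the liquid through a 10–16 µm sintered funnel. If you still see particles, add more solvent and spin for longer.
5. Coagulate the clear filtrate in about 500 mL of deionized water.
6. Soak it for some five days, replacing the water every other day. Give the sediment and whole mixture the same treatment.
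7. Vacuum-dry all three to constant weight and take their spectra.
8. Divide the intensity at 1724 cm⁻¹ by that at 897 cm⁻¹. Rank the batches by the filtrate-derived solids, and list the sediment masses separately.

The sediment should absorb at 1724, 2769 and 2824 cm⁻¹, as PDMAEMA does. If it also shows the 897 cm⁻¹ band, cellulose came down too, and your ranking may be unreliable.

This approach has had little testing across cellulose sources, so use the whole-mixture ratios to see how much it matters for flax. Your final numbers are relative, and they cannot distinguish bonded chains from any fine gel that passed the filter.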